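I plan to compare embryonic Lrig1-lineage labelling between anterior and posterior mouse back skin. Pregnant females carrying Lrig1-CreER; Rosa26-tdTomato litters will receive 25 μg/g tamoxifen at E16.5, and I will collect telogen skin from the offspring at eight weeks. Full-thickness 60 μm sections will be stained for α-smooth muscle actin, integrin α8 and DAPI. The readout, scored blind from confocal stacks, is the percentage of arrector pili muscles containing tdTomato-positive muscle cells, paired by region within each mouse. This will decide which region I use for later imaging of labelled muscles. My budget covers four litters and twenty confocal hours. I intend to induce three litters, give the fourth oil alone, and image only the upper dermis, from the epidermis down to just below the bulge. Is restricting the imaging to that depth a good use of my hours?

The arrector pili attaches at the bulge and runs obliquely upward towards the epidermis, so a window ending just below the bulge should contain the whole muscle. Below that I would mostly be collecting lower dermis, fat and panniculus carnosus, none of which enters my numerator or denominator.

Could the window treat the two regions differently? Anterior and posterior skin may differ in thickness, which would worry me if I were stopping at a fixed number of microns. But my boundary follows the bulge, so it moves with the anatomy. Hair cycle differences could distort the geometry, but I am collecting telogen skin, and the muscle stays anchored at the bulge in any case.

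I would miss any labelled cells that ended up deeper. That would matter for a full account of what the Lrig1 lineage becomes, but I only need to know where labelled muscles are more frequent. A 60 μm section will also cut through some muscles and leave positive cells in the next slice. That comes from sectioning, though, and imaging further towards the fat would recover none of them.

The upper dermis will probably be crowded with red fibroblasts and follicle epithelium, which could be mistaken for labelled muscle. Confocal stacks with smooth muscle actin and DAPI should let me assign the signal to individual muscle cells, while shape, attachment and integrin α8 help distinguish the muscles from vessels. Recombination without tamoxifen over eight weeks is another possible source of label, and the oil litter covers that within the same window.

As for the hours, the precision of each paired comparison depends on how many muscles I score, and the overall result depends on covering enough mice across the three induced litters. Deeper tiles would take time from both while adding essentially no muscles. I am confident the restriction is a good use of the twenty hours, and I will image from the epidermis to just below the bulge as planned.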